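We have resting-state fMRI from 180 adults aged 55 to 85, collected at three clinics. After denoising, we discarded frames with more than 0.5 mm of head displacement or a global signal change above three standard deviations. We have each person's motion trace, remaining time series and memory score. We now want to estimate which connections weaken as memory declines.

Start with how each estimate arises. Scrubbing leaves n of a person's N frames, and their mean framewise displacement, m, averages only those survivors. Every contributing value is at most 0.5 mm, so a person who jerked fifty times can have the same m as one who never did. Frames dropped for signal jumps go uncounted too.

Now approximate a measured connection as

measured = true + a × m + b × L + noise,

where L = 1 − n/N. The noise grows as n shrinks, and b represents bias accompanying data loss, such as artefact lingering beside the cuts. Even when a is zero, b need not be. Regressing on memory then adds a spurious slope of b × cov(L, memory)/var(memory). Data loss therefore needs its own test.

1. Record each person's m, scrubbed count N − n, and retained proportion n/N. With equal N, the last two tests are equivalent.
2. Compute connectivity among 1,000 fixed random grey matter voxels. Within each clinic, correlate every connection with each measure across people. These are QC-FC correlations.
3. Repeatedly permute each measure across people to obtain its null distribution. Calculate overlap = ∫ min(observed density, null density), aiming above 95% for all three.
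4. If any fails, revisit denoising and check that individual connectivity distributions peak near zero with slightly positive means. Exclude corrupted images, unfixable normalisation failures, motion above Q3 + 3 × IQR, and retention below Q1 − 3 × IQR, using your sample's quartiles and interquartile range.
5. Retest all three. If necessary, remove the lowest-retention participants singly until all pass. If many must go, change the denoising instead.
6. Fix these choices before fitting memory scores, and report every overlap before and after exclusions.

The cutoff is conventional, and evidence for the procedure is limited. Passing suggests little widespread linear dependence, but does not prove any particular memory association unbiased.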